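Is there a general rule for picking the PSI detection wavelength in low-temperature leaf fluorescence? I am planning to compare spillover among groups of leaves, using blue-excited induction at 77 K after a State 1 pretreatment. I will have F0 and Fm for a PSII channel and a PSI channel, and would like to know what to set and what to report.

Far-red Fv/Fm has a trough near 750 nm under those conditions and goes back up towards 780 nm. Choosing the longest available wavelength to get away from PSII therefore increases apparent spillover. This is known for cucumber, spinach and Alocasia, and you should look at the curve in each species you use.

Take R = (Fm − F0)/Fm at 690 nm, then at 730, 740, 750, 760, 770 and 780 nm. The lowest far-red value marks the first channel to try. It isn't guaranteed to be the purest: the upturn might come from a long PSII emission tail, or PSI's own Fv/Fm might change with wavelength.

Light arriving directly from PSII looks like spillover, so allow for its share of Fm, γ:

S = [R(λ)/R690 − γ]/(1 − γ)

Give S across γ = 0–0.20, which is a practical span at 760 nm and not a bound. Applying one γ to everything cannot test your ranking, since it never changes it. Vary γ group by group, and base your conclusions on the differences that remain.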